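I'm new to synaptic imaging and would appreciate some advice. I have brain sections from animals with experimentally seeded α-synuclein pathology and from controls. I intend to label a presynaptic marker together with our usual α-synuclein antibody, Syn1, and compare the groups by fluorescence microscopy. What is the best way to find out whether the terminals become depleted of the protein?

Fluorescence in these images arises when an antibody reaches one short stretch of a protein. The signal drops if the protein departs, but also if that stretch gets covered. Syn1's stretch, residues 91–99, adjoins the fibril core, so aggregation may exaggerate apparent depletion.

Add an antibody against the distant C-terminus, such as one recognizing residues 130–140. Run the two on adjacent sections from every animal, each with your presynaptic marker. Identify terminals from the marker only, measure intensity above background, and take animal averages. Express each antibody's percent loss as 100 × (1 − seeded mean / control mean). Score positive terminals with a fixed cutoff from each antibody's negative control.

Depletion is credible when both signals decrease. Give priority to the two intensity results, because counts can suggest mostly empty terminals with one antibody and mostly occupied ones with the other. Flag loss unique to Syn1 as possibly due to masking. Direct evidence for that mechanism is sparse, so check that the antibodies label controls similarly and that the discrepancy survives different cutoffs.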